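When does a knockout prove less than it seems to?

Removing ATP synthase's catalytic portion stops starved Zymomonas bacteria from making ATP after acidification. It also impairs their other ways of making ATP, for reasons nobody knows, so the synthase's share can be overestimated.

Removing the yeast protease Pep4 can restore a protein never seen in the vacuole, where Pep4 works. Altered nutrient sensing is possibly responsible. Both knockouts appear to reach beyond the process under test.

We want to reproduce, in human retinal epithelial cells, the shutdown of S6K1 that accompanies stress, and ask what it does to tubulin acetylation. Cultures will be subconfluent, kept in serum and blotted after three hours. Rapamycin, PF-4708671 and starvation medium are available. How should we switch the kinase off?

Any off switch may alter connected functions, whose effects are then misassigned.

- **The tool** is a drug here, in place of a knockout.
- **The target** is catalysis, matching synthase activity or vacuolar digestion.
- **The bystander** is S6K1's own phosphorylation, matching other ATP routes or nutrient sensing.
- **The error** would be blaming reduced acetylation wholly on lost catalysis.

Don't choose PF-4708671 as the mimic. Stress lowers activity and Thr389 phosphorylation together, but this inhibitor raises the phosphorylation and may compromise non-catalytic roles. It reduces acetylation in prostate cancer cells, possibly by removing dephosphorylated S6K1, and retinal cells need checking. Use starvation as your reference, compare each drug with vehicle, and consider only treatments that lower both phospho-S6 and phospho-Thr389.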